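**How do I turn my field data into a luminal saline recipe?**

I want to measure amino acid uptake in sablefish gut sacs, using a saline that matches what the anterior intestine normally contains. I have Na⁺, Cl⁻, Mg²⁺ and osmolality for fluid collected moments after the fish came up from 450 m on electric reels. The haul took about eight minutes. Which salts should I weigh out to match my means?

**Best answer**

Get new target values before weighing anything, because you would probably be copying gut fluid mixed with seawater. An ascent that short can apparently drive water into the intestine, even though sablefish lack a swim bladder. Your saline would be too concentrated, with excess NaCl and too little Mg²⁺, which matters for sodium-coupled uptake.

Let some fish recover at bottom temperature for nine days or more, the last four unfed and undisturbed. Sample on several dates to confirm stable chemistry, then match that fluid. Your existing means serve only as a post-capture comparison.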